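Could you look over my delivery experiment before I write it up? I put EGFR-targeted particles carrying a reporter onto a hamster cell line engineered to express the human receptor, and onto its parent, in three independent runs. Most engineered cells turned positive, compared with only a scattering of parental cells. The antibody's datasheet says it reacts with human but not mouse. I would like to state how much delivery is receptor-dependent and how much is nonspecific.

You need a background measured in the same cells with the receptor blocked. Your datasheet says nothing about hamster EGFR, which the parental line may express and your antibody may bind. Comparing the lines only tells you what adding the human receptor gained.

Set up vehicle, particles, and particles plus a free antibody against the same epitope in each line. Give the competitor an hour's head start and keep it in the medium. If cetuximab is the appropriate competitor, try 80 µg/mL and check that more inhibits no further. Use a sensitive quantitative readout, since counting positive cells can hide weak delivery.

Normalize, remove each line's vehicle blank, and calculate unblocked minus blocked. That is receptor-dependent delivery, and dividing it by unblocked gives the dependent fraction. The blocked value estimates nonspecific delivery.

Above all, do this for the parental cells too. A repeatable drop suggests entry through hamster EGFR. Support for this is limited, so check that those cells stain with your antibody and that an isotype competitor has no effect. Call the route probable until knockdown or knockout confirms it.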